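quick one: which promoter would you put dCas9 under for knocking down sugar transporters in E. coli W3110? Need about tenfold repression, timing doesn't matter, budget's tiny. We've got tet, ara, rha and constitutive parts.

I'd use tet. Its inducer, anhydrotetracycline (aTc), costs very little per culture, and the promoter isn't subject to catabolite repression. Both ara and rha are repressed by glucose and depend on sugar uptake, which is awkward when you're perturbing sugar transport. The usual 0.2% arabinose can also turn down catabolite-sensitive targets by itself, mimicking a knockdown.

Put dCas9 on a low-copy plasmid such as p15A or pSC101, make sure the construct includes tetR, and express the guide constitutively. Try 0, 2, 10 and 100 ng/mL aTc and use the lowest dose that gives tenfold repression, since excess dCas9 can slow growth. Keep the stock dark. Two or three guides per target, against the promoter or the non-template strand near the start of the gene, will usually get you there. Include a non-targeting control, and allow at least five doublings for existing transporters to dilute out.

If you don't have aTc and want to spend nothing, a weak constitutive promoter is a good alternative, since timing doesn't matter. Uninduced ara may also leak enough dCas9 in glucose-free medium, but that varies with construct and strain, so pilot it against your control. Just build and maintain those strains on a medium where the transporter isn't needed, so you don't select for escape mutants.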